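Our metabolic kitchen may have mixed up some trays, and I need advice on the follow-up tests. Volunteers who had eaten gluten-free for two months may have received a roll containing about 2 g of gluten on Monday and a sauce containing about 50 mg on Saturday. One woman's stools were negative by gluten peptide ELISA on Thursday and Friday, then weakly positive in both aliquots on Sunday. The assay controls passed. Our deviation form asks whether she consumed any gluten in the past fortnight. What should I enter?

Most people would take the positive at face value and enter "yes", and that is correct here.

A pattern like hers causes trouble when someone needs to know which meal was responsible. After a gram amount of gluten, stool can test negative for several days and then turn positive again, a week or more after ingestion, at a level that a fresh small amount would also produce. Sunday's result could therefore reflect the roll, the sauce or both.

Your form, however, asks only about any gluten within a fortnight. Both meals fall inside that period, so each explanation gives the same answer and there is nothing to apportion.

Confirm the sample's identity and that the readings exceed the kit's cutoff, as you normally would. Enter "yes", record the collection time and concentration, and describe the finding as "gluten peptides detected, consistent with recent ingestion". The two earlier negatives do not cancel a valid positive. Then follow your usual deviation procedure, with no extra sampling needed to complete the form.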